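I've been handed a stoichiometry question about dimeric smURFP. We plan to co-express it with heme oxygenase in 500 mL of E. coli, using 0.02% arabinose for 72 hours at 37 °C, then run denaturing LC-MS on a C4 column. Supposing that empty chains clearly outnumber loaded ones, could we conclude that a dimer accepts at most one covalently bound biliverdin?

Most people would worry about losing chromophore on the column, but a covalent adduct should survive denaturation. What bothers me is inferring a limit from a single, forceful production setting. Processes often do best at middling drive, so a poor result may just mean that we've overshot. Microbes engineered to turn an acid into an alcohol can produce more with a slower first enzyme, possibly because less of the damaging intermediate accumulates.

Our induction resembles that fast enzyme. It probably turns out chains faster than the oxygenase can furnish biliverdin, even over three days. I should expect apo:holo near 4:1, and we'd be blaming the protein's structure for our culture conditions.

So no, we couldn't. Occupancy depends on expression level, and both sites can fill. I'll add a culture at 0.002%, expecting nearly nine chains in ten to be loaded. For each, I'll sum spectra across the elution of both forms, which differ by 583 Da, and calculate holo/(apo + holo), assuming similar ionization. Any value above 0.5 means that some dimers carry two.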